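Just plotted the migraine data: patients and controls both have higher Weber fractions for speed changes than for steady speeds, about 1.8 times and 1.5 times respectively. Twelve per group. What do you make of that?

Check the scoring first. If one interval stays at V and the other steps from V - d to V + d, people can just compare end speeds, which differ by only d. Scoring the full step makes an equally sensitive observer look about 1.4 to 2 times worse, and dividing by the starting speed adds more. That could explain both your ratios. If it's your design, refit against (end speed - V)/V and report the full step separately. A ratio still reliably above 1 suggests a real cost, perhaps from temporal integration smoothing the transition. This doesn't apply if your step starts at V, or base speeds vary enough to make end speeds useless.

I wouldn't make much of 1.8 versus 1.5 yet, since a 20% difference could easily be sampling noise with twelve per group. To test it after any rescoring, take each person's log ratio of change threshold to steady threshold and compare the groups with a Welch t-test. That tests the group by task interaction, and you can back-transform the difference and confidence interval for reporting. For scale, if the standard deviation of the natural log ratios is 0.3, your interval would run from about 7% smaller to 55% larger in patients, and you'd need roughly 45 per group for 80% power.

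Then plot everyone's two thresholds as joined points on a log axis. If patients match controls on steady speeds but are worse on changes, that suggests a selective difficulty. If they're worse on both, think first of a general motion deficit, discomfort or attention. The ratio could also be larger because patients are better on steady speeds, or because of one or two extreme people.

For anyone who stands out, look for staircases hitting the ceiling, errors on easy trials and worsening across blocks. Refit with a small lapse rate, up to about 5%, using the same rules for both groups. Also check that both tasks define threshold at the same d-prime, because comparing one-interval and two-interval procedures can produce a factor of about 1.4 by itself, though it should cancel between groups.

If you can, get aura status, medication and attack dates, including the two or three days after testing, since visual performance can vary over the migraine cycle. For now, I'd report higher change thresholds only if they survive the scoring check, with any extra cost in migraine still unresolved.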